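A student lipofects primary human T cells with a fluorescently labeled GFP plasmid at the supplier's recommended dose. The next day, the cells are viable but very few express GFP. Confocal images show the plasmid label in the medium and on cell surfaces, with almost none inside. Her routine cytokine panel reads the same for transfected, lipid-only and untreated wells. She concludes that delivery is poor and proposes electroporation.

**1. When does weak expression suggest that a standard plasmid dose is too high?**

Suspect this when cells take up DNA readily and induce cytokines afterward, as PC-3 cells do. Surplus plasmid probably activates defenses that suppress expression. Lowering DNA about tenfold, with unchanged lipid and no carrier, can then yield more positive cells.

**2. Does that describe these cultures?**

It does not. Hardly any plasmid has entered, so there is no internal surplus to relieve, and the flat cytokine panel agrees. T cells express antiviral genes constitutively, but detecting those transcripts, or DNA sensors, would not show that this transfection had provoked a response. Her conclusion that delivery is limiting is the right reading.

**3. How should she proceed?**

She should electroporate as proposed, using a program, buffer and DNA amount recommended for primary T cells in their current activation state. She should include cells pulsed without DNA, return all samples promptly to warm medium, and measure GFP and viable counts at 24 and 48 hours.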